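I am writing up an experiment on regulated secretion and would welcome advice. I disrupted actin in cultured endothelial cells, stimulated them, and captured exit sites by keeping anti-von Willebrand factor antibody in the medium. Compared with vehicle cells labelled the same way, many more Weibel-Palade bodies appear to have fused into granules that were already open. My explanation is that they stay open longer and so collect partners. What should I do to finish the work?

Repeat the experiment with the antibody left out during stimulation, running treated and vehicle cells beside your original two conditions. Antibody holds cargo in the granule, and its effect can be small until actin is also disrupted. Having it in both groups does not remove that interaction.

Label all four conditions after fixation, without permeabilisation, using antibody and 10 nm gold. In serial sections, count what fraction of fused granules clearly touch another. The antibody-free difference measures your treatment. The amount by which the difference grows with antibody measures the interaction. Expect something like a tenth at baseline and up to half with the combination, though these guides rest on thin evidence and other stimuli may differ.

I would drop the persistence explanation. Actin disruption alone leaves granules open for minutes without increasing cumulative fusion. More probably, trapped cargo stalls clathrin-mediated membrane retrieval. Test that with dynamin inhibition and, separately, AP-2 depletion, verifying that each blocks transferrin uptake. Compare fractions, because AP-2 depletion raises granule numbers. Finally, check the order of fusion by filming fluorescent cargo without antibody.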